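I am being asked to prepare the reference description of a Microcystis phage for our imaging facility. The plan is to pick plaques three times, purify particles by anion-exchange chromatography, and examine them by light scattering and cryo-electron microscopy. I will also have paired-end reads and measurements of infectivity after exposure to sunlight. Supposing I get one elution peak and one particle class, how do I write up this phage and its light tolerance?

Particles that look alike need not carry the same genome. A stock can keep two dissimilar genomes through three or more plaque rounds and cesium chloride banding while showing one form by electron microscopy. That is known from only one stock, on Pseudanabaena. I don't know whether it extends to my host or column, but charge, size and shape won't count genomes for me, so I will check directly.

First, I'll purify particles from the stock used in the sunlight assays, treat them with nuclease to remove free DNA, and sequence them. The sample must represent that stock, since one column fraction tells me only about that fraction.

Second comes the step that matters most. I'll assemble all clean reads de novo and look at every viral contig, counting complete genomes with their own terminase and structural genes. Keeping only the best contig could discard the very evidence I need.

Third, I'll map the reads back. A scarce member might leave nothing but unmapped reads, and close relatives might collapse into one assembly with consistently mixed bases.

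Fourth, if several genomes appear, I'll design specific primers for each, probably in the large terminase gene. I'll test lysates grown from individual plaques, along with uninfected Microcystis. A positive in the uninfected culture would suggest a prophage or contamination. If a plaque carries only one marker, I'll try regrowing and resequencing it, though I can't promise that more picking will separate anything.

Until the reads are in, my notes will assign light tolerance to the stock. If one genome explains the viral reads without consistently mixed bases, I'll skip the PCR and describe one phage within my detection limit. If several stay together, I'll list them as co-occurring and leave the tolerance as a property of the stock.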